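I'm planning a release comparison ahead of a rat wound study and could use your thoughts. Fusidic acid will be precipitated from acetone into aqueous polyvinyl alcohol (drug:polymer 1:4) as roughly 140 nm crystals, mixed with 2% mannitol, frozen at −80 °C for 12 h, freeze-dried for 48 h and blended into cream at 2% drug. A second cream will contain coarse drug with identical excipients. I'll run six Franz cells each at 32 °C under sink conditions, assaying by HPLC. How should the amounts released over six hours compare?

Poorly soluble drug leaves a cream by dissolving and then diffusing to the membrane. Crystals of 140 nm have roughly seventy times the surface area of the same mass of 10 µm particles, so they replenish dissolved drug much faster as the receptor removes it.

Freezing and drying could erode that advantage if the crystals fused into coarse, poorly dispersible masses. Here, however, they are surrounded by four times their mass of polyvinyl alcohol, which coats and separates them, with mannitol adding bulk to the cake. Some growth in redispersed size is plausible, but even a doubling would leave tens of times more surface than the coarse drug offers. It is unlikely to alter the ranking.

Expect the nanocrystal cream to release more fusidic acid over six hours. The margin will be far smaller than the surface area ratio, and could be modest, because diffusion through the shared base also limits release. Compare cumulative amounts per unit area and their slopes against the square root of time.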